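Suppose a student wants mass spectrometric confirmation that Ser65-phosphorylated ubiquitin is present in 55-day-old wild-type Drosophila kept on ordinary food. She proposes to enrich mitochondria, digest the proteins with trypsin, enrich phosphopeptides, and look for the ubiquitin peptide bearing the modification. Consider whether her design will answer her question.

**1. When does mitochondrial enrichment give a misleading picture of pS65-Ub?**

It does so in untreated parkin nulls, whose large excess over wild type shows in whole lysate but is mostly missing from crude fractions.

**2. Does that concern apply to her animals?**

No. They are aged wild types, in which fractions reliably reveal the mark. She is also asking only whether it is present, so incomplete recovery would not undermine an identification.

**3. How should she proceed?**

She should enrich mitochondria in the cold with phosphatase inhibitors and run the analysis she proposed.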